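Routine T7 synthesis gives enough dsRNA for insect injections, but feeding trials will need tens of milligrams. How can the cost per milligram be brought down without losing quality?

At tens of milligrams, I'd keep in vitro transcription but replace the kit with bulk NTPs, homemade buffer and T7 polymerase bought in bulk or purified in house. Enzyme is usually the main expense, and one litre of a His-tagged expression culture can supply hundreds of millilitres of reactions.

Change the template too, since the usual inward-facing promoters can cost severalfold in yield, probably through polymerase collisions. Clone two target copies as direct repeats, with outward-facing promoters about 225 bp apart between them and three terminators at each outer end. Linearise in the backbone, and pilot it against your current template, as long incubations may narrow the gap.

Start with 40 mM Tris at pH 8, 5 mM of each neutralised NTP, 25 to 30 mM magnesium chloride, 10 mM DTT, 2 mM spermidine, pyrophosphatase and 20 to 50 ng/µL template. Titrate magnesium and polymerase in 50 µL tests, then scale to 10 to 20 mL for four to six hours at 37°C. Expect roughly 2 to 4 mg/mL once optimised.

Anneal, treat with DNase and RNase T1 to trim the single-stranded terminator tails, and precipitate with lithium chloride or isopropanol instead of using columns. Check each batch against a mass ladder, since leftover nucleotides inflate A260, and compare the first with your kit material in a small bioassay.

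For recurring needs of hundreds of milligrams, RNase III deficient E. coli HT115 is cheaper in reagents, and inward-facing promoters are fine there for typical fragments. It typically gives a few milligrams per litre, but needs more purification and a matched control dsRNA prep. For a single trial, get a quote from a bulk agricultural dsRNA supplier first, as buying may cost less than your setup time.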